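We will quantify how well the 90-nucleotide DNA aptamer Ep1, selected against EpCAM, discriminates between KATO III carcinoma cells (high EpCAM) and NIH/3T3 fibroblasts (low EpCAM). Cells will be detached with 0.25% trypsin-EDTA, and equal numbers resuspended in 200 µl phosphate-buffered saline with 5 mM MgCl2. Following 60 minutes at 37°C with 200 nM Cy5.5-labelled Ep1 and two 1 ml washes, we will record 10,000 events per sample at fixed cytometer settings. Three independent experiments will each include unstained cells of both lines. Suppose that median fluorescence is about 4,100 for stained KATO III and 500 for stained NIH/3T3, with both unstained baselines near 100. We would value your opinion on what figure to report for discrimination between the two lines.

The comparison is suitable for its purpose, since both lines receive the same probe concentration, incubation and washes and are read at fixed settings. Autofluorescence should be removed before taking a ratio. That leaves 4,000 units of probe-derived signal on KATO III and 400 on NIH/3T3. The uncorrected ratio of 8.2 understates the difference because it includes fluorescence unrelated to the probe.

Some signal could come from Cy5.5 or DNA sticking to cells, or from uptake during an hour at 37°C, regardless of sequence. If that contribution is similar in both lines, it cannot exceed the 400 units seen on the fibroblasts, and it makes the ratio smaller. To account for the whole difference, it would have to be ten times greater in KATO III. A labelled scrambled sequence would address that if you went on to assign the signal to EpCAM recognition. Your present question, however, is how well this labelled aptamer distinguishes these two lines, and any nonspecific retention is properly part of that measured performance.

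Calculate the corrected ratio separately for each of the three experiments and give the geometric mean with the individual values, treating experiments as the replicates. On these numbers, report approximately tenfold discrimination in favour of KATO III, calculated as (4,100 − 100)/(500 − 100), at 200 nM Ep1 and 37°C.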